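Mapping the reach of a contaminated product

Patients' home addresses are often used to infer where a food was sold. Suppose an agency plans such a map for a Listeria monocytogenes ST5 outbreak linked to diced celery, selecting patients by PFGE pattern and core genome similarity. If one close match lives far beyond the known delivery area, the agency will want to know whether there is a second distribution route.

The inferred route depends on that patient's membership. An unlinked ST5 isolate can lie nearer to outbreak isolates than some lie to one another, so cutoffs, core genome UPGMA and minimum spanning trees can add a false point to the map. Select patients by clade, using neighbor joining on assembly-based or summary allele calls with missing loci ignored pairwise. Confirm with a whole-genome MLST or SNP phylogeny, and trace the patient's purchases, including upstream suppliers. Draw the second route only when confirmed clade membership and exposure evidence both support it.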